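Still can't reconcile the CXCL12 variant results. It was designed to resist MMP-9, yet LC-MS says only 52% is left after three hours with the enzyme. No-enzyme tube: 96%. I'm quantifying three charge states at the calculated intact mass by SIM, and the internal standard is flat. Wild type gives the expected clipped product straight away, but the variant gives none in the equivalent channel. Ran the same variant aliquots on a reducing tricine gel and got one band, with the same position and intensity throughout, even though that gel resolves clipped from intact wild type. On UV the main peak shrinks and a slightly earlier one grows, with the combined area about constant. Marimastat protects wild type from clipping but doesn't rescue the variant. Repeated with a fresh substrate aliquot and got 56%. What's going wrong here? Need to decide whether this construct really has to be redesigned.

Don't redesign yet. The variant appears to resist MMP-9, and my best bet is that your assay is counting oxidised protein as cleaved. The unchanged gel band and conserved UV area suggest it remains full length and in solution, while marimastat's failure argues against MMP activity. Oxidation, usually at methionine if your construct has one, would give an earlier peak whose mass falls outside your SIM windows. It may depend on the enzyme preparation, so you can't rely on the no-enzyme tube to correct for it.

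Run existing zero and three hour samples in full scan and deconvolute that earlier peak. A gain of 16 or 32 Da would confirm oxidation. The main alternative is a contaminating protease trimming a residue or two, which your gel could miss. That would give a lower mass, and calls for an EDTA-free inhibitor cocktail or a different enzyme lot. If you activate with APMA, also look for a much heavier mercury-containing adduct, particularly if the variant could have a free cysteine.

If it is oxidation, monitor those forms in every aliquot, adding 16/z per oxygen to each of your three ions. Sum the unmodified and oxidised areas, divide by the internal standard and normalise to time zero to get the uncleaved fraction. Report oxidation separately. If the total drifts as oxidation rises, calibrate the response with a deliberately oxidised standard.

To trace the source, compare your usual reaction with buffer-exchanged enzyme, enzyme plus 5 to 10 mM free methionine, and a mock containing all the storage and activation ingredients but no MMP-9. Sample at zero and three hours, with wild type alongside to confirm activity. Loss in the mock would implicate those ingredients, with peroxides in aged Brij-35 or glycerol the leading suspects. Use fresh, low-peroxide detergent and desalt after activation, keeping calcium in the buffer and avoiding EDTA. If the change persists, try active enzyme from another supplier.

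Meanwhile, integrate both UV peaks in your existing runs. If the earlier one proves to be modified full-length protein, their sum estimates the uncleaved material, which looks close to 100%. Check for an oxidised version of the clipped product too, since your current channel would miss it. I'd only redesign if you find real MMP-9 cleavage, or if the modification also occurs under intended use and reduces CXCR4 activity.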